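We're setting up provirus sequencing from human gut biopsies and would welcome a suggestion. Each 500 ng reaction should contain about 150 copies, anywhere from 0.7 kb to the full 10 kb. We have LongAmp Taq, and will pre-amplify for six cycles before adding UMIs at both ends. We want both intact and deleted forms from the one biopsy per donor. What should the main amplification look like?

People tend to fear that there will be too few templates, but 150 copies is workable with six cycles of pre-amplification. The harder judgement is how far slow and fast growers will drift apart during a long expansion.

Intuition handles this by charging the slower one the same guessed penalty at every step. The total soon looks hopeless, even though the penalty may be quite different when the expansion is done in brief stretches under renewed conditions.

Intact proviruses are your slow growers. You could write them off in a shared tube and spend much of a unique biopsy on size separation, when staged PCR keeps them far better than that sum suggests.

Amplify everything together with universal primers, in four rounds of ten cycles with ten minutes of extension at 65°C. Follow each with a 1.0× bead cleanup and a 30 µl elution, starting the next from 10 µl in fresh mix. Replenishing reagents and shedding primer artifacts probably keep long templates going, though that hasn't been isolated. Expect enough DNA for nanopore ligation, with bands up to full length, and turn to size separation only if those upper bands are missing.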